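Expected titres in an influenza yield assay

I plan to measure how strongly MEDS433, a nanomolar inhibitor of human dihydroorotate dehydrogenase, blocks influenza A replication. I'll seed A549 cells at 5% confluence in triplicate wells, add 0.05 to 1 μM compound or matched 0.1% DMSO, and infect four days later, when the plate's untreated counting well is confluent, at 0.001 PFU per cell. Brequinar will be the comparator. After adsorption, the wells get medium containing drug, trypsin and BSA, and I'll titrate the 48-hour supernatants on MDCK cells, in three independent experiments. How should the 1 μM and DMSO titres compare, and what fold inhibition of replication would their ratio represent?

A yield assay normally compares established monolayers, so it silently assumes that treated and control wells hold equal numbers of cells at infection. Here the drug is present during four days of growth, and dihydroorotate dehydrogenase supplies the pyrimidines that growth requires. Going from 5% to confluence takes a little over four doublings. At 1 μM, far above its enzyme potency, MEDS433 should strongly slow or arrest division, although serum uridine may give partial rescue. If treated cells manage one or two doublings at most, their wells will hold roughly 5 to 20 times fewer cells.

That deficit could lower yield by a similar factor even if every cell made virus normally. The inoculum, calculated from the untreated well, would also deliver roughly 0.005 to 0.02 PFU per treated cell, and spread through a sparse culture differs from spread through a monolayer. Dividing by cell number therefore cannot fully repair the comparison. Brequinar shares the target and will share the artefact.

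Outright toxicity is a lesser concern. Confluent A549 cells generally tolerate 48 hours of this kind of inhibition, which is mainly cytostatic. Six days of exposure could add damage, but the cell deficit arises even if nothing dies, and a viability test on confluent cells would miss it.

The 1 μM titre should be far below the DMSO titre, plausibly by several logs, but the ratio will not represent a fold inhibition of replication. It will combine real antiviral activity with roughly an order of magnitude of lost cell number and altered infection conditions. The cells should instead be grown to confluence without drug, treated from about an hour before infection, and counted in parallel treated wells at infection and harvest. With matched numbers and preserved viability, the titre ratio can be reported as inhibition of virus yield.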